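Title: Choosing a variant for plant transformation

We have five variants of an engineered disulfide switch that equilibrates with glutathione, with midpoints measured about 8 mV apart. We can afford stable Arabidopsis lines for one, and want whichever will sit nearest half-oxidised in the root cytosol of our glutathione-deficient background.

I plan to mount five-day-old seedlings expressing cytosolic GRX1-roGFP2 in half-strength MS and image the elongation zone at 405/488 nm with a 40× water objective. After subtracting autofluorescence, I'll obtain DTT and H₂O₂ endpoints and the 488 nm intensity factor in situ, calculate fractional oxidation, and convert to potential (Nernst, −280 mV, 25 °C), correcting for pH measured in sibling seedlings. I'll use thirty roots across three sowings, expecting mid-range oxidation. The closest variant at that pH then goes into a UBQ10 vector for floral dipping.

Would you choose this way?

A useful starting point is how much error this choice can tolerate. For a two-electron switch at 25 °C, an 8 mV mismatch moves oxidation from 50% to roughly 65%, and an error above about 4 mV can change which variant appears closest. Small systematic offsets therefore matter.

Several possible sources are already handled. In wild-type cytosol, roGFP2 is almost fully reduced and resolves potential poorly, but glutathione deficiency should move it towards its most informative range. The fused glutaredoxin couples it to the same pool that the switch senses. In situ endpoints and the 488 nm factor convert ratios properly into fractional oxidation, while background subtraction deals with autofluorescence at 405 nm. Measuring pH addresses a shift of roughly 6 mV per tenth of a unit, much of which should cancel when sensor and switch respond similarly. Expression from UBQ10 is unlikely to disturb a pool continually maintained by glutathione reductase.

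The remaining input is −280 mV. This is a conventional midpoint for roGFP2, and its true value on any particular laboratory's scale may differ by roughly 5 to 10 mV, depending on the reference couple, its assumed potential and the titration conditions. Such an offset cancels when roots are compared using the same sensor. Here, however, the result is matched against midpoints measured separately for other proteins, and nothing stated ties the two scales together. The DTT and peroxide endpoints establish the signal limits without locating the midpoint, so all thirty roots would inherit the same error, potentially a whole variant step.

The approach is reasonable, but there is a real risk of selecting a neighbour of the best variant. One precaution is worthwhile before transformation: titrate purified GRX1-roGFP2 alongside the variants in the same glutathione buffers, at the measured cytosolic pH and 25 °C, and choose using those midpoints. Whether the choice will change is uncertain, but confidence is fairly high that this inexpensive check removes the main avoidable bias.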